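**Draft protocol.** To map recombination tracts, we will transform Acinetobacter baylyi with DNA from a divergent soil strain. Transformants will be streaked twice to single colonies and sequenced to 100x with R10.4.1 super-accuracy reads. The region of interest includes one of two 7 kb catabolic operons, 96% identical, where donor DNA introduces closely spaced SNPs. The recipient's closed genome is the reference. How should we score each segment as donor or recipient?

**Comments.** Carry-over of untransformed cells is the natural concern, and two rounds of streaking deal with it.

Less obvious is that the experiment packs many changes into one member of a similar pair. Once something stops resembling its own record, a best-match search can confuse it with its relative, and pooling the two obscures the changes being sought.

Reads from the two operons may therefore share a pileup, with recipient bases diluting donor alleles. Clair3 and most other callers can omit such sites. If uncalled meant "recipient", tracts would look too short, or one tract would split into apparently separate events.

Within this variant-dense repeat, a recipient score needs positive support, whatever the depth and however good the neighbouring calls. Use Clair3 for unique sequence, and treat the operons as follows.

1. Locate repeat boundaries by aligning the reference to itself with `nucmer --maxmatch --nosimplify`, then `show-coords -rTH -I 60`, discarding self-matches.
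2. Tabulate bases across both operons, flagging mixtures well above single-copy noise.
3. Repeat the calling with Medaka and the matching model. Its advantage rests on little evidence, so treat it as a second opinion.
4. Count the reads extending well into each operon's unique flanks, check that they are unmixed, and build separate consensuses.
5. Score donor and recipient segments from those consensuses, and mark unsupported segments as unresolved.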